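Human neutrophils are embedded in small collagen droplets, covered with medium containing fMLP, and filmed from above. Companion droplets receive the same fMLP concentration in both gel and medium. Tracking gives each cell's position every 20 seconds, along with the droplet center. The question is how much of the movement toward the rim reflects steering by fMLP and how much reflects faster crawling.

Start with a step of length L at angle θ to the outward direction. It changes the distance r from the center by about L cos θ. Thus v = mean(Δr)/Δt captures direction, while s = mean(L)/Δt captures speed.

Write v(gradient) = b + c, where b is background drift and c is chemotaxis. Cells sense only free fMLP. If collagen adsorbs some, the companion droplets retain a weak outward gradient, giving v(uniform) = b + d. Subtraction then yields c − d. A drift d of 0.5 µm/min would erase half of a 1 µm/min response.

To isolate b, add droplets without any fMLP and confirm that their v is near zero. It follows that:

- Chemotaxis is v(gradient) − v(no fMLP), with confidence intervals across donors.
- Chemokinesis is s(uniform) − s(no fMLP).

Putting fMLP in the gel alone reverses the gradient, so check that v turns negative, though its magnitude may differ.

Evidence for d is limited, and adsorption is an untested explanation. Measure and report v(uniform) separately instead of assuming a fixed correction.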